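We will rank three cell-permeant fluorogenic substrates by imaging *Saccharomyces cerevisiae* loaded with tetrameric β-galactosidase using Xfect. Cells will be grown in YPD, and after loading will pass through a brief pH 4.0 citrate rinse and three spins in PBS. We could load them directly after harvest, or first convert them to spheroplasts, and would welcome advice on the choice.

Enzyme stuck to the outside is the obvious concern, but your citrate rinse inactivates it. My question is about the second option, which removes a structure because the cargo looks too big to pass it. When that premise goes untested, one can pay for a weakened specimen and get no extra access in return. The structure here is the wall, and without it cells may burst in your washes, leaving you to rank substrates on a few damaged survivors.

Take the first option. With Xfect, intact *S. cerevisiae* acquires about as much activity from this 465 kDa enzyme as spheroplasts do, although its route through the wall is unexplained.

Use the time saved on buffer and culture age. Compare PBS with 10 mM MES, pH 6.0, without added salt, at both early and mid-log phase, using 4–5 µg of enzyme and a 60-minute exposure. Early-log cells in MES give more than double the standard PBS activity in *Candida utilis*, but that is only a starting point for your species. Assay free enzyme in both buffers too, and adopt whichever condition delivers most to intact cells.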